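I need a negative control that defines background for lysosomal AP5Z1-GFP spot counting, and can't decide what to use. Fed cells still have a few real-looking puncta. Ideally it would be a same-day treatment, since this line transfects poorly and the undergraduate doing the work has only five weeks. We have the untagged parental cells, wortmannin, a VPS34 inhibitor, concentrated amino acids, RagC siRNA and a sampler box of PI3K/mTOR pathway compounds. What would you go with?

I'd use the VPS34 inhibitor. Lysosomal recruitment of the AP-5 complex depends on PI3P binding by the SPG15 FYVE domain, so removing PI3P should clear the puncta while preserving the cytoplasmic GFP that your spot finder has to work against. The few puncta in fed cells are probably real basal recruitment.

For SAR405 or VPS34-IN1, start at 1 µM for an hour, keeping it present throughout any starvation. Have the student run one pilot with fed and starved cells, each with DMSO or 0.3, 1 and 3 µM inhibitor, and choose the lowest dose at which counts plateau.

Include the untagged parental cells too. They reveal autofluorescent lysosomes and bleed-through, although alone they can underestimate background because they lack diffuse GFP. If inhibitor-treated counts approach parental counts, you have a convincing floor. Spots that persist only in the tagged line may be aggregates or GFP delivered into lysosomes.

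As for the other options:

- Wortmannin is a good fallback at 100 to 200 nM for 30 to 60 minutes. Dilute it fresh, as it is unstable in medium, and remember that it also inhibits other PI3Ks.
- The sampler box may offer a second control. An hour of 250 nM Torin1 or 200 ng/ml rapamycin in complete medium can clear even basal puncta of this complex in HeLa cells. Unlike starvation, these drugs trap mTORC1 on lysosomes, where it may exclude the complex. Check one against the VPS34 inhibitor in your pilot before relying on it for AP5Z1-GFP. Skip class I selective PI3K inhibitors, which don't reliably remove PI3P.
- Concentrated amino acids are useful for showing reversal after starvation, but may leave basal recruitment.
- RagC siRNA takes days, and poor transfection would make it unreliable.

Set the detection threshold on the pilot so that inhibited cells score near zero while starved puncta are still detected, then lock the imaging and analysis settings. Count LAMP1-associated spots per cell within a consistent GFP expression range, and include inhibitor wells in every experiment.

Warn the student that VPS34 inhibition swells endosomes and lysosomes. Keeping treatment to about an hour limits this, and a glance at the spot overlays will show whether vacuole edges are being counted.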